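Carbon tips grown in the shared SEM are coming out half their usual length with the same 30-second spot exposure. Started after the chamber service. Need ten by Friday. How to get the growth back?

Most likely the service left the chamber cleaner. The tips grow from hydrocarbons cracked by the beam, so a plasma clean, new pump or better vacuum removes your feedstock. The quickest fix for Friday is a longer exposure. Try 60, 90 and 120 seconds on a spare lever, since length won't necessarily scale with time. If drift broadens or bends the tips, stack 30-second exposures, recentring and refocusing between them.

The other real possibility is that the beam changed. Before that series, compare the voltage, aperture, spot size and working distance with an old image's metadata, then carefully redo the aperture alignment, focus and stigmation. Measure the probe current with a Faraday cup if you can. Short, fat tips suggest poor focus, astigmatism or drift, while short, slender ones at the old current suggest too little carbon. Turning up the current tends to thicken tips when carbon is limiting. Also ask whether a cold trap or automatic plasma clean is now in use, and whether it can be left off for your session.

To restore the rate itself, supply carbon locally, with the facility manager's agreement because it can contaminate a shared chamber. Carbon tape or a small dab of dried carbon paint a few millimetres from the chips is the mildest option. A sublimable source such as naphthalene or ferrocene, in a small container with pinholes beneath the levers, is faster and more reproducible, though ferrocene leaves iron in the deposit. If neither is allowed and longer exposures fail, book an older, oil-pumped SEM.

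Once one tip reaches the usual length, grow twelve to fourteen in the same session to leave spares. Start soon after pump-down and check every third tip in a quick tilted view, because growth can slow as the chamber pumps. Allow extra length if you sharpen by plasma etching, and try one in the AFM by Thursday so there's time for another batch.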